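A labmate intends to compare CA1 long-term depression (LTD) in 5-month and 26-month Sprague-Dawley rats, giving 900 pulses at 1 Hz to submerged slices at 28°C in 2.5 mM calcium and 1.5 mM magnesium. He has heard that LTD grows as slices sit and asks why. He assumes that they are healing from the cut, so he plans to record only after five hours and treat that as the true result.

LTD does grow. It is absent at 1–3 hours, aged slices reach about half the adult level or less at 3–5, and the ages largely converge at 5–7. Why it grows is not established, though rising resting intracellular calcium is one possibility. Slices could be healing or drifting away from their living state, so he cannot treat either window as the true one, and recording only late would miss the deficit. He should log train times from dissection, match them across ages, and record and report 3–5 and 5–7 hours separately.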